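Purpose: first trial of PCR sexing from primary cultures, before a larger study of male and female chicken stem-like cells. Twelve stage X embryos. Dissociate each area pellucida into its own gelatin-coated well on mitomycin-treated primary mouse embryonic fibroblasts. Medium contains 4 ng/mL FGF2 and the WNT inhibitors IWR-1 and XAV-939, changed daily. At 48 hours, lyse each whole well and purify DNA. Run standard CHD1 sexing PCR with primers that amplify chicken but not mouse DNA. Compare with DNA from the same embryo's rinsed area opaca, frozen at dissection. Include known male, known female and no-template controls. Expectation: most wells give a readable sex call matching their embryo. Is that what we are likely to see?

Your result depends mainly on how much chicken DNA is still in each well after the medium changes. A stage X embryo has a few tens of thousands of cells, so suppose the area pellucida supplies 10,000 to 20,000. At about 2.5 pg per diploid cell, you start with 25–50 ng. If only a tenth of the cells attach and none divides, you keep 2.5–5 ng. Putting a tenth of that into the PCR supplies 100–200 cells' worth before purification losses, which should be enough for a standard CHD1 reaction of around 35 cycles and well above the few copies at which Z or W drops out by chance.

Could the medium leave you with much less? FGF2 and WNT inhibition may not keep chicken cells stem-like for long, but a differentiated cell carries the same sex chromosomes. To defeat the PCR, you would need nearly complete cell loss within 48 hours. That could happen after an occasional poor dissociation, but feeders support attachment, and these inhibitors act on signalling without being general poisons. Lysing the whole well also means you do not need colonies to form.

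The feeders will probably supply most of the DNA, since mitomycin stops division without removing their genomes. Around 50,000 to 100,000 mouse cells contain 300–600 ng, so the same fraction would put 30–60 ng into the reaction. That is an ordinary PCR load, your primers do not amplify it, and it may help as a carrier during purification. It does mean that a total DNA reading will say little about chicken yield.

A wrong call would need enough foreign chicken template to compete. Maternal material could add W to a male sample, but trace carryover should be heavily outnumbered by embryonic cells, and is further reduced by rinsing the area opaca and changing the culture medium. The area opaca shares the embryo's genotype, so it is a valid reference. Your known male, known female and no-template controls cover band resolution and reagent contamination.

So yes, I expect most wells to give a readable call matching their embryo, perhaps with an occasional weak or blank one. Run the trial as planned.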